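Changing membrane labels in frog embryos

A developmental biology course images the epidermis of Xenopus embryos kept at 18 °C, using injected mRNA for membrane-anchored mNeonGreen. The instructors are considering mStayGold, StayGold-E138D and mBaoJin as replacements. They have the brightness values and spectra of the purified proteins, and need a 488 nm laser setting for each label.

Measure brightness in the embryos, because purified values ignore folding, maturation and persistence, and even conservative estimates can leave power twofold short. In day-old zebrafish, mStayGold merely equals mNeonGreen, E138D reaches about half, and mBaoJin is dimmer too. Their advantage is slower bleaching. Frogs may rank them differently.

Co-inject each candidate, and mNeonGreen separately, with mScarlet3 mRNA, matching tags, codon optimisation and doses. At identical settings, obtain background-subtracted green/red ratios per embryo. Calculate B as the candidate's mean ratio over mNeonGreen's. Below saturation, divide the established power by B and confirm the signal.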